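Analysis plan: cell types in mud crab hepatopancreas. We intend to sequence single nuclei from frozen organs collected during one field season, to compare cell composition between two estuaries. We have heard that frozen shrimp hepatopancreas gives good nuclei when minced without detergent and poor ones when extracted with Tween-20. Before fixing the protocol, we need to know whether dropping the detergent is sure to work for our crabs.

Success is not assured. The guidance covers snap-frozen hepatopancreas from healthy adult Litopenaeus vannamei, and even there the contrast rests on separate preparations that may have differed in handling, enzyme damage or sample quality. Detergent remains the usual choice in other species, so the shrimp experience is a reason to compare both options.

Spare frozen tissue from three crabs will be divided into weighed pairs of 10–50 mg. Each piece will thaw directly in 1 mL of cold salt buffer with BSA, with 0.03% Tween-20 in one member of each pair. Both will be minced for one minute, pipetted for another, passed through 40 µm and 20 µm strainers, washed with RNase inhibitor present, and pelleted at 500 g for five minutes at 4°C.

The outcome will be intact nuclei per milligram, counted with trypan blue. We will retain detergent if it does at least as well and otherwise omit it. Because appearance cannot guarantee a usable library, the field samples will be processed only after the chosen preparation passes an RNA check and a small sequencing run, with a portion of each held back.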